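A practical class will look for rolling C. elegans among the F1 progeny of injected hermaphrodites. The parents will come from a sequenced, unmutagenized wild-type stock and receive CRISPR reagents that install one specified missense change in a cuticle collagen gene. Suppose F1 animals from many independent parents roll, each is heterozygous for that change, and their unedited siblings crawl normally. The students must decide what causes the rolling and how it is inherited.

**Question 1. When is a phenotype in the F1 insufficient evidence for one dominant allele?**

It is insufficient after random mutagenesis, when each animal carries many new heterozygous mutations. Two recessive changes in different genes can then produce the phenotype jointly. Studying a descendant line that is homozygous for one of them need not reveal why the founder was picked.

**Question 2. Does that difficulty arise in this class?**

No. The animals come from an unmutagenized stock and receive the same defined edit independently. There is no load of randomly induced mutations to supply a partner, and rolling follows the edit across separate families. The students also score and genotype the F1 animals themselves, so their conclusion does not depend on what a later line retains.

**Question 3. What should the students conclude?**

The ordinary interpretation is correct. One copy of the change produces rolling in a clean background, while siblings without it move normally. The students should report that the collagen edit causes the phenotype and is dominant.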